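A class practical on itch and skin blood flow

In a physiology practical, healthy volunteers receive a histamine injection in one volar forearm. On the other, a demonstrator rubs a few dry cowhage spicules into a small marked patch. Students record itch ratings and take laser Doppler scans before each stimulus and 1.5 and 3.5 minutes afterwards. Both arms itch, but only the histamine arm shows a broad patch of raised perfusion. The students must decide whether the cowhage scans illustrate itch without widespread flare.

They do, and the ordinary reading is correct. Cowhage becomes a poor example when its extract is injected, because it then produces a large axon-reflex flare. The likely reason, which has not been shown directly, is that injected fluid reaches deeper mechano-insensitive C-fibres, the fibres on which widespread flare depends. Here the demonstrator used dry spicules, whose superficial delivery evokes itch while largely sparing those fibres. No replacement stimulus is needed.

Students should therefore measure the images in the normal way. For each scan after the stimulus, they count the pixels whose perfusion exceeds baseline noise and multiply by the area of one pixel. The larger of the two values is the response for that site. Spicules typically give something near 1 cm², and a compact patch slightly above that size can still be a local response. The histamine arm shows what true spreading looks like. After reviewing any volunteer with spreading redness or peak itch below 1 out of 10, the class can conclude that itch can occur without widespread flare.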